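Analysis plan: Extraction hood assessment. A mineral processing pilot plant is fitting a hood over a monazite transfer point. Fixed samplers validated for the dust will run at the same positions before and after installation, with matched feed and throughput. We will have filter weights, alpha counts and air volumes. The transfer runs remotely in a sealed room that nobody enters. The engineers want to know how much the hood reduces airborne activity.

We will compare air concentrations directly. Urine or lung checks matter when job averages are used to infer heavily exposed people's intakes, which they can understate. Nobody breathes this room's air, so bioassay, job grouping and breathing rates have no role.

We will correct each filter's activity for self-absorption at its dust loading, because heavier deposits hide more alpha particles, and divide by air volume. The percentage reduction will be 100 × (1 − mean after/mean before), using arithmetic means, with a confidence interval based on variation between runs.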